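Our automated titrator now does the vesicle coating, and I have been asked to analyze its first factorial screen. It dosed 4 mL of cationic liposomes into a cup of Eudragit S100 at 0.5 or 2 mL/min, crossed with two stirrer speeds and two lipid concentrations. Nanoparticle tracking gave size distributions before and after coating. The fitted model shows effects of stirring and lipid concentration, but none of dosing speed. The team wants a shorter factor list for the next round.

Before I drop dosing speed, I should convert those levels into times. Volume over rate gives eight minutes and two minutes. Either way, fresh positive vesicles keep landing in a cup of others that have already turned negative, and they probably stick together. Automation hasn't changed that. A flat coefficient is just what I'd see if both levels aggregated equally.

I need levels that let everything change sign at about the same moment. I'll run replicates at 2 mL/min, at 15 mL/min (250 µL/s, or 16 seconds) and as a single shot, by hand if the burette can't manage it. The cup will hold excess polymer stirred at 1000 rpm.

The winner will be the repeatable condition with the smallest, narrowest distribution relative to bare vesicles, checked by electron microscopy. Nobody knows the threshold for our system, so speed leaves the model only if the shot gains nothing either.

If aggregates linger, I'll stir harder, dilute the lipid and bracket our polymer concentration on both sides, because raising it isn't guaranteed to help.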